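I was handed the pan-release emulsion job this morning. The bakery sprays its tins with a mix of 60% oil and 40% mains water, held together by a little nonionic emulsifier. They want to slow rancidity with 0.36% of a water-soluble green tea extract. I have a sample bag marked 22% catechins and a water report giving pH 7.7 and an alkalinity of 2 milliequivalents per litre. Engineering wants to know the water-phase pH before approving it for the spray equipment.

Ordinarily I would take the active compound's pKa, about 8, allow for some natural tea acids and answer pH 6 to 7. The flaw is that this says almost nothing about 78% of the bag. Catechins keep best near or below pH 4, so the maker may have blended in a food acid. A few percent could use up our bicarbonate and leave my answer two or more units too high. I need the acidity of the entire powder.

I will start by getting the full specification and looking for acidulants, carriers and a solution pH.

Then I need the strength in the water. Dividing 3.6 g per kilogram by 0.40 gives about 9 g/L. At that level my working guess is roughly pH 4.3. I hold it loosely, since it reflects just one commercial product, and added acid is only the likely explanation.

The deciding step is to stir 0.90 g of our lot into 100 mL of bakery water and measure it. Engineering gets no firm number until then.

Mains water changes, so I will also make up 9 g/L in distilled water. If that starts below pH 4.5, I will titrate it to 4.5 with sodium hydroxide. For a 100 mL portion, each millilitre of 0.1 M base represents 1 milliequivalent per litre. Needing more than 2 mL would mean that the acid exceeds our present alkalinity, and I should expect a pH below 4.5. Needing less, or starting above 4.5, would point to a higher value.

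Next I will make the emulsion with and without extract, hold both at 80 °C until they separate, draw off the water and read it at room temperature.

When we assess rancidity, I want an extract-free batch acidified to the same pH as well. Acidity changes metal solubility and catechin stability, so the powder may be doing more than supplying antioxidant.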